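Dear student,

Things that land in the same place on a measuring scale are easily taken for one thing.

In capillary electrophoresis, free plasmid can travel alongside the lipid particles meant to enclose it. With no separate peak in sight, packaging looks complete. The free DNA emerges when bulk flow is suppressed and the polarity reversed.

In plant gene replacement, a PCR band of the right size seems to announce success. Yet donor DNA can recreate that junction and insert elsewhere. Complete loss of the target site is a better guide, probably reflecting strong early cutting, but the offspring must confirm it.

The mechanisms differ, but each readout lets something else pass for the desired product. Now consider your proposal.

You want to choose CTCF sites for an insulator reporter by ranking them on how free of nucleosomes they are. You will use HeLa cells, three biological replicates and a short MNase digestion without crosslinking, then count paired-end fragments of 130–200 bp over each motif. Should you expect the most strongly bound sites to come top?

Your window, like that peak or band, has more than one way of being filled. Occupied CTCF sites can leave fragments of about 122–137 bp, probably owing partly to the bound complex. Strong sites could therefore look covered by nucleosomes, and you would discard good candidates.

Not every lab sees this, so look for a motif-centred cluster on a plot of length against position. Draw the flanking arrays from about 162–188 bp, raising the minimum if that cluster reaches it. Give up 138–161 bp, textbook length and all, and make a separate track for 122–137 bp. Changing windows cannot establish identity, and might hide fragile nucleosomes. Before you rank anything as nucleosome-free, do CTCF ChIP in the same cells, and see whether H3 ChIP finds central histone that diminishes on heavier digestion.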